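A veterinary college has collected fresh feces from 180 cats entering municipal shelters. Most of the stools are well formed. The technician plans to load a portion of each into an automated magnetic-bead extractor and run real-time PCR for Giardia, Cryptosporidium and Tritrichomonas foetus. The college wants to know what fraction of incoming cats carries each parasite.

Beads can carry fecal inhibitors into nearly every extract, even from firm stools. Since PCR ideally doubles its product each cycle, a delay of ΔCt leaves an apparent recovery of 100 × 2^(−ΔCt) percent. Six cycles leaves under 2%, so light infections vanish and prevalence reads low.

We therefore need something that removes interfering material but leaves DNA. Chloroform:methanol dissolves lipids, whereas DNA mostly stays with the solids.

Before lysis, working in a fume hood with chloroform-resistant tubes, add 1 mL of 2:1 chloroform:methanol to 100 mg of homogenized feces. Shake for 30 seconds, vortex for 10, and centrifuge for 5 minutes at 2,000 rpm. Discard both liquids as halogenated waste, keeping all solids, including the interface. Dry at 40°C for 10 minutes or until solvent-free, then extract normally. Expect to regain roughly three cycles.

Evidence covers one platform, so pilot paired aliquots. Spike foreign control DNA into the reactions and compute ΔCt = Ct(extract) − mean Ct(same-run water). Adopt washing if ΔCt falls and known positives amplify no later. Dilute or repurify extracts still above 3 before calling them negative.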